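A marmoset with fluorescent sperm looks certain to carry a fluorescent transgene, yet his sperm DNA can test negative. The evidence is sparse, but one possible explanation is that immune cells, descended from stem cells acquired from a transgenic twin in the womb, leave glowing protein on his sperm. Light, in other words, need not vouch for its presumed source.

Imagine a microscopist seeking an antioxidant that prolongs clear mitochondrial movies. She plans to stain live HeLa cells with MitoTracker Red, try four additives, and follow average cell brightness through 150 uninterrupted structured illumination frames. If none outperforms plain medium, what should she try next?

She too is accepting a glow as proof of something else, with well-stained mitochondria in place of an inherited gene. In her case the route of transfer is known. Light-damaged mitochondria release dye into the endoplasmic reticulum, another membrane network, where it still shines. Untreated cells can therefore hold steady or brighten, and an additive that prevented leakage might seem useless.

Before ordering more compounds, she should reanalyse the movies. That means outlining mitochondria anew in every frame with one automatic rule, checking that reticulum is excluded, and plotting their background-corrected brightness beside the whole cell's. Stray cytoplasmic signal and time to 25% swelling each need their own score. She can then rank the additives by how long the mitochondria themselves keep 80% of their initial brightness.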